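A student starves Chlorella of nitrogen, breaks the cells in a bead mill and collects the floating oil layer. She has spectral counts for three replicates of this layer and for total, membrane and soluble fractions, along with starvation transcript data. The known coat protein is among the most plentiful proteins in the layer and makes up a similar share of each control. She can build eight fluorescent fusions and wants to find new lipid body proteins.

An enrichment ratio compares a protein's shares of two samples, so a true coat protein can score near one. Contaminants may shrink its share of the oil layer, while shed protein or leftover droplets may enlarge its share of the controls. These causes are plausible but unproven.

**1. Should she repeat the isolation or set her threshold from the coat protein's ratio?**

She should do neither. The material is usable if staining shows intact droplets and the coat protein is abundant. A threshold near one would admit many contaminants, whereas demanding strong enrichment would reject the coat protein and others like it.

**2. How should she choose her eight proteins?**

Abundance should decide most of them. She keeps proteins with at least two peptides that appear in all three lipid body replicates. She divides each count by protein length, divides again by the sample's sum of those quotients, and averages the replicates. She then calculates a ratio against each control, marking absences.

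Being in the top 10% by abundance qualifies a protein by itself. So does any one of these: enrichment above tenfold over any control, detection only in lipid bodies, transcript induction above fivefold, or homology suggesting a lipid-related role. After removing obvious contaminants, she ranks by abundance and picks mostly from the top. Enrichment over all controls settles near ties, but a few abundant, unenriched proteins should stay, particularly any resembling coat proteins.

**3. Should a scarce, strongly induced protein with a predicted hydrophobic anchor displace an abundant one?**

It should not. Starvation induces many proteins located elsewhere, and real lipid body proteins can lack anchors. The evidence for this ranking is thin, so she should treat the cutoffs as provisional and compare every fusion with a neutral lipid stain. Only a minority are likely to colocalize, and failure in a foreign host may reflect missing partners.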